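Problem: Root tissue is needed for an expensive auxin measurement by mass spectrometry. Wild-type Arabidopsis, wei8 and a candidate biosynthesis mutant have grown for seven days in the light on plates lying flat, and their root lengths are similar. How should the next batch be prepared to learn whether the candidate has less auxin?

Remedy: Change the growth conditions before harvesting, because flat plates in the light can hide weak auxin deficiency. Grow all three lines on vertical plates for three days in darkness, then four in continuous light. Wild type should grow downward with organized tips, while wei8 should wander and show degenerating meristems. Harvest under these conditions once you see that contrast. Evidence for the vertical effect comes mainly from one mutant in one laboratory, so if wei8 looks normal, compare orientations and light schedules and harvest under whichever best separates the controls.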